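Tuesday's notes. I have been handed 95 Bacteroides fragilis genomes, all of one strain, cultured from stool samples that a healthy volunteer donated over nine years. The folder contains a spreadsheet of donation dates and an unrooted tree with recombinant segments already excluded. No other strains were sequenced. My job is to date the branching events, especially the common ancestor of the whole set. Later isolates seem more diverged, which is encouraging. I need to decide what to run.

These genomes arose by descent, so one early mutation appears in many isolates. Root-to-tip regression counts each appearance as fresh evidence. If I let TreeTime or rtt root my tree that way, I risk a wrong root and durations that cannot explain the mutations. Even with a perfect clock, I could face very roughly a one-in-three chance of failed diagnostics, mostly avoidable by fitting root and dates together.

I will therefore put branch lengths in substitutions and run `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`. Gut populations may behave differently, so I will still check the fit in DiagnoDating.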